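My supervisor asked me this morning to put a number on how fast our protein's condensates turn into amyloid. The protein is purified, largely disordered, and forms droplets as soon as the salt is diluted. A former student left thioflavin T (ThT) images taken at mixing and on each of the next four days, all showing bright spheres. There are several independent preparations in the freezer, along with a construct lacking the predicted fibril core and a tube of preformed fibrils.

If I rushed, I would write either "immediately", because the first spheres glow, or "never", because the last ones look the same. Both could be wrong. The initial glow probably reflects dye held still by a viscous droplet, and a sample can build up amyloid without its droplets visibly brightening or losing their shape. I must leave brightening off my list of required signs, or it could veto a real conversion.

What I need is a curve from the entire sample. I will dilute the salt with 20 µM ThT present, seal the plate and start reading at once, every 15 minutes at 440 nm excitation and 485 nm emission. Temperature and shaking will stay the same throughout. The preformed fibrils will let me choose a gain that does not saturate.

I will subtract a buffer-and-dye blank, adding nucleic acid to it if I ever use any. The deletion construct should show me the drift, provided it condenses and stays free of fibrils.

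For wells that climb well beyond that drift, I will work out f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the reading from new condensates. My number is the time when f reaches 0.5, with its spread between preparations. That means half the signal change, which may differ from half the protein. Two rises get two half-times, an unfinished rise gets a longer run, and a flat line gets "no conversion detected".

Then I need negative-stain electron microscopy of fresh and old material. A lasting rise plus new, unbranched fibrils will convince me. I will not insist that they survive detergent, as they may be labile. I should also see faster conversion in seeded wells, and fibrils in a dye-free sample.

If fibrils turn up despite a flat curve, they may bind ThT poorly, and I will time them with successive grids. The curve will not tell me where they grow. The old images remain useful for showing condensation.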